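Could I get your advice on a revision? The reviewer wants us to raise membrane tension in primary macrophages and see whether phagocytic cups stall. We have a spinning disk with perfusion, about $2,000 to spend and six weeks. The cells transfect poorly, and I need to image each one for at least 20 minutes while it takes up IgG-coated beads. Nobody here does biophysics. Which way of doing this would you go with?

I'd perfuse hypotonic medium, which is cheap, reversible and needs no transfection.

- Label with CellMask, let beads bind, and image at 37°C every 15 to 20 seconds.
- Switch to your piloted dose as cups form, because cells adapt within minutes. Restore isotonic medium after five to ten minutes and see whether stalled cups resume.
- Control with equally diluted medium brought to 300 mOsm with mannitol.
- Score closure times across three preparations, confirming engulfment by staining external beads.

Pilot 200, 150, 100 and 70 mOsm in week one. Some cells buffer even half-strength medium with little tension rise, though this varies and macrophages may not. Check by paying for tether force measurements with a collaborator, and choose the mildest dose that raises force without blebbing. Swelling affects more than tension, so if time allows, confirm with agarose compression. It also gives a more sustained load if adaptation is too fast, though beads must be added first.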